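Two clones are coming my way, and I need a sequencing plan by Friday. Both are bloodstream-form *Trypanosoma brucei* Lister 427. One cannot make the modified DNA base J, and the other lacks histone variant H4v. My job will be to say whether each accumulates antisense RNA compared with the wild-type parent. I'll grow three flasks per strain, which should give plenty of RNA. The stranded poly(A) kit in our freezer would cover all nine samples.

I should split every DNase-treated sample between stranded poly(A)-selected and rRNA-depleted libraries. In this strain and stage, J loss gives antisense peaks near termination sites only with poly(A) selection, while H4v loss nearly doubles antisense across transcription units only with depletion. The freezer kit alone would make my H4v clone look normal.

I'll count antisense reads per million mapped reads in 5 kb windows every 1 kb, divide mutant by parent within each preparation, and score peaks and broad rises separately. Friday's plan will ask for eighteen libraries.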